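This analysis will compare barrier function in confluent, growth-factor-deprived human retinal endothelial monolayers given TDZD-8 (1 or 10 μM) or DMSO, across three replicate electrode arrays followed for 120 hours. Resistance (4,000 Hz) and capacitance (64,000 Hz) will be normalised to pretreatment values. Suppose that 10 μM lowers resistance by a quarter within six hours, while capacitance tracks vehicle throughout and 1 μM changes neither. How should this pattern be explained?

Let's follow the current. At 4,000 Hz, much of it passes beneath and between the cells, so resistance is sensitive to the junctions. At 64,000 Hz, much more couples across the membranes, so capacitance mainly reports how much electrode is covered by intact cells.

Could 10 μM simply be killing cells that are already deprived of growth factors? Detachment or membrane rupture would raise capacitance towards the bare-electrode value, typically several times the confluent one. We might miss a few scattered deaths, but substantial injury should become visible over 120 hours. With capacitance tracking vehicle throughout, cell loss is an unlikely explanation.

Next we ask what normalisation cancels. Ageing, medium changes and solvent effects are shared with the controls, assuming DMSO matches the higher dose. The electrode and medium also contribute a fixed resistance, which division by the starting value does not remove. That makes a quarter drop in the total a somewhat larger drop in the cells' own contribution, so it cannot create the effect.

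We would explain this as increased paracellular ion permeability in a monolayer that remains attached and confluent, most likely through loosened junctions, with the effective concentration lying above 1 μM and at or below 10 μM. Multifrequency modelling could separate junctional resistance from a change in the gap beneath the cells. TDZD-8 inhibits GSK-3β, but these readings alone do not establish which target is responsible.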